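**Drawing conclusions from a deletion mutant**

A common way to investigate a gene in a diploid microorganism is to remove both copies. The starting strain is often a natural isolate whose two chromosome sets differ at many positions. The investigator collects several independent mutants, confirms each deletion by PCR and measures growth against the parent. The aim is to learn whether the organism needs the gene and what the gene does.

Independent mutants protect against accidents that happen once, but loss of heterozygosity (LOH) can happen every time. Editing may induce it, and a damaging deletion may select for it. Thousands of variants then become homozygous, unnoticed by locus PCR.

Before answering either question, sequence the immediate parent, all nulls and controls edited by the same method, including single-allele deletions. For each site heterozygous in the parent, plot alternate reads / total reads by chromosome position. Stretches that move from about 0.5 to 0 or 1 mark LOH. Estimate copy number in roughly 500-base windows as 2 × window depth / median nuclear depth. A value of two does not exclude LOH, which can be copy-neutral.

LOH equally frequent in controls points to the procedure. LOH restricted to nulls suggests selection, particularly when they retain the same haplotype.

Nulls with intact heterozygosity and no other suspect changes establish dispensability under the conditions tested. If all have large LOH, their phenotypes are confounded and essentiality in the parent is unresolved. How often this occurs is uncertain, so check each set of mutants.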